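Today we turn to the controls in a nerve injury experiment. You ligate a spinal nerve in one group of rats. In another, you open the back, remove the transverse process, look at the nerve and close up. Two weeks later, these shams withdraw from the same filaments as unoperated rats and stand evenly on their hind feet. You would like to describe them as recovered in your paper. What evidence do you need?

You need to know how strongly they react when something hurts. A threshold tells you only where responding begins, and a sham with a normal threshold and stance can still be hyperalgesic on the operated side.

So keep going after the paw withdraws. Before surgery and at the endpoint, work from about 0.008 to 100 g, applying each filament five times. Give 0 for nothing, 1 for a slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting. Plot mean score against force, and draw a horizontal line at 1.2. The preoperative crossing is your lower limit for both sessions. Measure the area above that line and under the curve, out to the strongest filament, and subtract the earlier area from the later one.

Now do the same in naive rats, because time and retesting also change responses. Say "recovered" only if the confidence interval for the group difference rules out a meaningful excess. Laboratories disagree about this effect, so test it with your own surgery.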